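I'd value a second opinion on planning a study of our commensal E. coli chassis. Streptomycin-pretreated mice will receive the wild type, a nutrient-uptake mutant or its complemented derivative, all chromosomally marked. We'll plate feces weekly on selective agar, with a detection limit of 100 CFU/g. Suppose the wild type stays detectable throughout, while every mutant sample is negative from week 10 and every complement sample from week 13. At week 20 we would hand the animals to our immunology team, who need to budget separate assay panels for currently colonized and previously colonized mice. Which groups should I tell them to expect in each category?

The wild type is straightforward, since continued shedding means current colonization. For the others, the question is whether many weeks of negative feces establish that the strain has gone.

Chromosomal markers make marker loss unlikely, and repeated sampling makes a single bad pellet irrelevant. The complement disappearing three weeks after the mutant suggests incomplete rescue, which matters for your genetic interpretation but does not tell us what remains in either group.

What repetition cannot overcome is a population that stays below 100 CFU/g or is rarely shed. As the microbiota recovers from streptomycin, competitors can push E. coli to very low numbers without necessarily eliminating it. A small population could remain in the cecum or mucus, and a nutrient-uptake defect might simply lower the level at which it persists. Such a population could expand after another disturbance and might still supply antigen. I cannot say how many mice would carry one, but the possibility is substantial enough that I would not label them cleared from fecal plates alone.

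The most revealing check is to give a few spare mice from each negative group streptomycin again around week 17, assuming your strains are resistant, and keep them isolated while plating their feces. Reappearance of the marked strain would show that it had persisted. Those animals should stay out of the immunology cohort because the treatment itself changes the gut. Then, at the terminal harvest, culture cecal contents and washed intestinal tissue from the study mice with enrichment, so that each animal gets its own classification.

Tell the team to expect wild type as currently colonized, and to list both mutant and complement as below fecal detection, with carriage unresolved. No group is yet securely in the previously colonized category, so they should budget for the possibility that all three need the currently colonized panel and bank samples until the cultures are read.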